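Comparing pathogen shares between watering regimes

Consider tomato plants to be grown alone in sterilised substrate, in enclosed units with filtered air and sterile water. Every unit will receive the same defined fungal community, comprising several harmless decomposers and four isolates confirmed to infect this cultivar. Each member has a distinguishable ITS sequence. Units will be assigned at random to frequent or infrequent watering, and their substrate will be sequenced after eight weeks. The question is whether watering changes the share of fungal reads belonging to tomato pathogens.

A summed pathogen share needs extra interpretation when it comes from natural soil and database labels. Such labels say only that a genus typically attacks some plant, so a treatment effect may come mostly from one taxon whose host is a moss or a weed. In those circumstances, one refits without the dominant responder and investigates its hosts before saying anything about the crop.

Here every fungus counted as a pathogen is already known to infect the tomato being grown, and no other plant is present. The total therefore means what the investigator wants it to mean, and the ordinary analysis applies.

1. Match the reads to the reference sequences of the community members, using the usual quality filtering and blank controls.

2. For each unit, add the reads from the four pathogens and divide by the total fungal reads. A unit, however many subsamples it supplies, counts as one replicate.

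3. Model this share against watering regime, including any blocks in the design. Use a model suited to proportions that allows for variation between units, such as a beta-binomial model of pathogen reads out of total reads.

4. Check the model's fit, then report the mean share under each regime and the estimated difference with its confidence interval.

5. Describe the outcome as a change in relative abundance. A share can rise because the decomposers decline, and disease severity is a separate measurement.

The conclusion would stand even if one of the four isolates supplied most of the change, because that isolate would still be a tomato pathogen. A breakdown by isolate may add interest, but removing the commonest one would discard part of the very quantity being measured. There is also no host to search for. Keep all four isolates in the sum, and report the result directly as the effect of watering on the share of tomato pathogens.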